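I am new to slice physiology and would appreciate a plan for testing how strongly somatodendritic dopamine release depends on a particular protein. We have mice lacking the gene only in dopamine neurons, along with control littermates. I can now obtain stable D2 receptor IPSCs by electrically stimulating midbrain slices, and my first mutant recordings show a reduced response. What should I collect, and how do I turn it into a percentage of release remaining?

You will need three measurements from every cell, because baseline amplitudes alone overstate what survives. Electrical pulses excite norepinephrine axons in the slice, and their transmitter reaches the same D2 receptors. Your deletion leaves this input working. Although it is a small part of a normal response, it can be about half of what you see in a mutant. Neither subtracting a sulpiride trace nor normalizing to an agonist separates the sources.

Treat the two genotypes identically and take a fresh slice for each cell. Block AMPA, NMDA, GABA-A and GABA-B receptors, wait five minutes or more after breaking in, and give one train per minute, such as five 250 µA pulses at 40 Hz.

1. Obtain the baseline, B, by averaging three consistent peaks.
2. Add 1 µM UK14,304, an α2 agonist that shuts down release from norepinephrine axons. After about eight minutes, average three stable peaks to obtain U. This is the essential measurement, and controls need it too.
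3. Change to the antagonist idazoxan at 1 µM, wait about eight minutes, and average another three. The response should climb back toward B if the decline was caused by the drug.

Form a mean for each animal before forming genotype means, then use this formula:

Percentage remaining = 100 × mean U(mutant) / mean U(control).

Bootstrap animals for confidence limits and also give the uncorrected percentage. The axons' share may depend on region and electrode, so calculate your own. Expect B − U to be alike across genotypes and (B − U)/B to be higher in mutants. If the fractions are equal, suspect rundown or direct action on dopamine neurons.

Finally, test responsiveness with 1 and 10 µM dopamine, dividing currents by capacitance, and confirm that the residual disappears in tetrodotoxin and, separately, in sulpiride. Your percentage measures drug-resistant D2 transmission, an indirect index of release. A remainder could still reflect incomplete suppression or persisting protein.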